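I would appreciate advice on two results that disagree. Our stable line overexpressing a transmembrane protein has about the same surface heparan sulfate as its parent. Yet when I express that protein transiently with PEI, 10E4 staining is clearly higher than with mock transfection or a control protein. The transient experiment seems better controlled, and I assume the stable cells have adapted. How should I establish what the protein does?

Both results could follow from a protein that protects against PEI. The reagent causes cells to internalize heparan sulfate proteoglycans, and slowing that process looks like a gain beside equally dosed controls. Stable cells assayed long after reagent exposure have no such loss to prevent. This explanation rests on sparse evidence, so test it directly.

1. Set up your protein, empty vector and the control protein with both Lipofectamine and PEI. Add untreated parental cells and collect everything together, trypsin-free.
2. Verify that empty vector with Lipofectamine leaves 10E4 staining at the untreated level, then treat that arm as decisive. Otherwise, use electroporation.
3. Check for comparable surface expression using a probe with no heparan sulfate binding.
4. Take R as the test-to-vector ratio of background-corrected medians. Report log(R with PEI) − log(R with lipid) and its confidence interval across separate transfections.

A rise beyond untreated cells in both arms supports a true increase and keeps adaptation plausible. Recovery toward untreated levels with PEI alone points to protection and agrees with your stable line.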